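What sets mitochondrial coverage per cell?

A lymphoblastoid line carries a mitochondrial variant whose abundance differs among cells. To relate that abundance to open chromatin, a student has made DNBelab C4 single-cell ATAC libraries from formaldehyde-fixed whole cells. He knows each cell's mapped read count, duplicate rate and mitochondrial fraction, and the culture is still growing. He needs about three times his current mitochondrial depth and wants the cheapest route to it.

Fix fresh cells in 1 mL of precooled absolute methanol for 10 minutes on ice, omitting formaldehyde.

To see why, take N mapped pairs with mitochondrial fraction f, nonduplicate fraction u and b usable bases each. Spread over genome length L, they give depth D = Nfub/L, so N = DL/(fub).

Tripling f thus does the work of tripling N. On C4, formaldehyde depresses f, conceivably because crosslinked templates amplify badly. Methanol avoids crosslinks, typically at least triples f, and improves transcription start site signal. The evidence is slim, so measure f and u in a pilot.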